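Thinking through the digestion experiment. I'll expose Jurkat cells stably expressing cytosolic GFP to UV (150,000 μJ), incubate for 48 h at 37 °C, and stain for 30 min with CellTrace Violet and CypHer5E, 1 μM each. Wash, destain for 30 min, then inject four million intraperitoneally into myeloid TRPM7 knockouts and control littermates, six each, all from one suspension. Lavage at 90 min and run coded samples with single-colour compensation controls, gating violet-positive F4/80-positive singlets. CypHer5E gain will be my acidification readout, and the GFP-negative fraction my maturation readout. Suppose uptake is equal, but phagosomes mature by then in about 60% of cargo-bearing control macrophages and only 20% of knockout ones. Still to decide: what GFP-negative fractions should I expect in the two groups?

My readout requires the cargo to contain GFP when it is eaten. Spontaneous loss during 90 minutes in the mouse might be modest, but the preceding 48 hours are another matter. Jurkat cells become apoptotic within hours of a strong UV dose, and after two days at 37 °C most will be secondarily necrotic. Soluble GFP will leak out and disappear in my washes.

Would the violet gate exclude these corpses? Reduced esterase activity may weaken CellTrace staining, but any dye that reacts stays covalently attached, so violet positivity doesn't guarantee retained GFP. CypHer5E will label their proteins too and should still need acid to brighten. A macrophage can therefore be violet-positive and GFP-negative immediately after uptake.

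If, as a rough illustration, 90% of the cargo already lacks GFP, controls would read 96% negative and knockouts 92%. Using one suspension shares the defect without restoring the difference.

I should expect both groups to be mostly GFP-negative, probably near the ceiling, rather than 60% and 20%. I'll shorten the post-UV incubation to roughly 2–4 hours, confirm that the stained cells are annexin V-positive, membrane-intact and GFP-bright at injection, and check a macrophage-free aliquot after another 90 minutes at 37 °C.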